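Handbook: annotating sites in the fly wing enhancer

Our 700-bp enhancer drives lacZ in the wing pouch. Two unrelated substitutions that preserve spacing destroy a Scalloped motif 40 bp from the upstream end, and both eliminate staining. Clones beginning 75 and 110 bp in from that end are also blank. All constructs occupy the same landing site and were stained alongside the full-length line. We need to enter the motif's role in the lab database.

Substitutions overstate a site's necessity when they silence an enhancer that would still work with the site's whole neighborhood removed. Here the shorter clones lack that neighborhood and are silent too. The results agree, so annotate the site in the usual way.

1. Confirm the sequence records and genotypes of the lines. A blank disc is informative only if the animal carries the intended reporter.

2. Tabulate the number of expressing larvae out of all transgenic larvae examined, with the pattern and strength in each tissue. Include the full-length line from the same staining session, because it shows that the assay worked.

3. List the two substitutions separately. Their agreement makes an accidentally introduced repressor site unlikely, and their unchanged length excludes altered spacing.

4. Cite the shorter clones as supporting evidence. If the substitutions were merely disabling a remainder that could work alone, removing the region should have left expression. These clones also lose adjacent sequence, so it is the substitutions that point to the motif itself.

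5. Proceed without ordering more constructs. Had the shorter clones stained, we would have inverted 50–80 bp around the motif, with and without a substitution, to test for local disruption. We would also have mutated nearby sites, alone and with that substitution, in case the deletion had removed a repressor together with its activator. Those experiments explain a disagreement, and these lines show none.

6. Enter the conclusion as "The data support a requirement for activating input at this site in the wing pouch reporter." List Scalloped as the candidate factor, since a motif match does not identify the bound protein.

7. Mark the native gene as untested. A claim about its expression would require editing the endogenous enhancer.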